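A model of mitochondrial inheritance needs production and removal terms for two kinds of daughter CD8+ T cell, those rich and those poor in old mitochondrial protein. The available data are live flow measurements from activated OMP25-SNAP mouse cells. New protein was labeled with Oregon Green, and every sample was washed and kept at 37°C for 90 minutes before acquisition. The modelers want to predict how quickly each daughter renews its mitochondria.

Start with what the detector sees. For a subset at time t after washing, fluorescence is F(t) = B(t) + S(0)R(t), where B is background, S(0) is the initial specific signal and R is the fraction retained. Subtracting the time-matched tag-negative median leaves S(t) = S(0)R(t).

The measured ratio between daughters therefore equals their initial ratio multiplied by R_poor(t)/R_rich(t). Equal timing cancels that factor only when retention is equal. However, daughters poor in old protein lose new label fastest through mitophagy. The 90-minute data would understate their production, and the model could assign slow renewal to the cells turning over fastest.

Because R(0) = 1, the remedy is a new measurement at time zero. Wash cold, hold on ice and acquire immediately, confirming clear separation from tag-negative and freshly blocked cells. Base production on S(0), remembering that it includes earlier turnover.

Obtain R(t) = S(t)/S(0) from aliquots warmed for 30, 60 and 120 minutes with vehicle or 20 nM bafilomycin A. Protection by bafilomycin supports lysosomal clearance. The vehicle curve combines quenching and destruction, so it should not be entered as a protein half-life.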